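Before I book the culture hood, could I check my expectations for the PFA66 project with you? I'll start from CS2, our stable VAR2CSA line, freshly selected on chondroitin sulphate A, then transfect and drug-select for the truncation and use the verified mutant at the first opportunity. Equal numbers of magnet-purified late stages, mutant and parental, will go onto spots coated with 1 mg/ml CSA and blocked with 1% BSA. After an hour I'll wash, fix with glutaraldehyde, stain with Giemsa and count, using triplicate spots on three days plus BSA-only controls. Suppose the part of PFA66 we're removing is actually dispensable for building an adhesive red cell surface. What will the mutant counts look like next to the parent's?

Let's start with what puts a cell on the spot. We need VAR2CSA to be expressed, exported and displayed on the red cell surface. If the deleted part of PFA66 is dispensable, that chain stays intact, so any large difference would have to come from how we made the line.

The obvious candidate is var switching. Transfection and selection take weeks, and parasites that switch to another adhesin will stop binding CSA. Let's allow roughly 15 to 30 cycles. To halve binding, we would need a net loss of about 2 to 5% of expressers every cycle, or a rare switched cell to found the mutant population. But var2csa expression in CS2 is notably stable, we are starting from freshly selected cells, and we are assaying promptly. Most founders should therefore express it and most descendants should keep it. We might see a modest drift, but a collapse is unlikely.

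We could also pick up a knobless population, since cultured parasites sometimes lose the chromosome end carrying KAHRP. That would have to spread through much of the culture over this short period, and knobs matter more under flow than in a static assay like ours. It is not a reason to expect a large gap. Meanwhile, using equal numbers of purified late stages means that slower growth would not in itself lower the counts.

So we should expect mutant counts about the same as the parent's, with plenty of bound cells on CSA, ordinary scatter between days, and very few cells on BSA for either line. Go ahead and book the hood. If binding did fall sharply, we would check var2csa transcripts and KAHRP before attributing it to the truncation, but under your assumption we expect binding to be retained.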